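A molecule lying flipped in a modeled receptor pocket usually gets that model thrown out of a drug screen. Screening uses the empty pocket, however, and this one may outperform those with the crystal pose, possibly because its shape suits other active compounds.

Microbiologists risk a similar loss after sorting gut bacteria with a sugar-binding protein. Deleting species undetected in the starting sample tidies the data, but can remove real binders that only sorting made visible. In each case, an entry requirement removes unconventional positives before anyone tests them.

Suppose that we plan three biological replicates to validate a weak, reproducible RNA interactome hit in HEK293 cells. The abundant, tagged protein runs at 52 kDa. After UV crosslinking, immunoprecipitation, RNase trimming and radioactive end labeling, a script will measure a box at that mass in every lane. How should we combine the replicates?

The box is also an entry requirement, and replication repeats whatever it excludes. Expected mass corresponds to the crystal pose, while a scarce protein form, perhaps visible only after immunoprecipitation, corresponds to the rare bacterium. If that form binds RNA and migrates elsewhere, three replicates could agree on a false negative. The evidence comes from one yeast protein, so treat this as a possibility to check. Unlike a bacterial species, a protein form can also be created during extraction, which calls for an additional test.

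1. Include untagged and no-UV controls. Image each whole membrane, then probe it for the tag at several exposures.
2. Match off-size radioactive bands to tag-reactive species before assigning them to contaminants.
3. Divide each species' background-subtracted counts by its own unsaturated tag signal, and combine replicates species by species.
4. Exclude cleavage before reporting a subpopulation, even one present without UV. Check whether the band, particularly a faster one, grows during lysate incubation or weakens with protease inhibitors.
5. Record a blank main band as "no label detected", because it may carry RNA that labels inefficiently.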